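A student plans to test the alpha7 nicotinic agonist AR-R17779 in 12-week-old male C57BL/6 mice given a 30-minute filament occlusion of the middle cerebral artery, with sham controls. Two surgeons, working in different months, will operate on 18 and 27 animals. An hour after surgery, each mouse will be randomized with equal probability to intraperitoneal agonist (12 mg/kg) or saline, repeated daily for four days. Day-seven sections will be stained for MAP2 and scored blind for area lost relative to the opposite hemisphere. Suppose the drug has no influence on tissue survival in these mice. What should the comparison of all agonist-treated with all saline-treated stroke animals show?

I'll follow the injury from filament to final number. Its size is set largely during occlusion, and the two surgeons, working in different months, could produce quite different lesions. To bias the comparison, though, one surgeon's mice would have to be steered towards one treatment. Each mouse has the same chance of receiving agonist whoever operated, so that difference adds scatter, and any imbalance is a matter of chance.

Next, some mice may die before day seven, taking the largest lesions out of the data. That would mislead me only if treatment substantially changed which animals died, and I have no reason to expect that from a drug that leaves tissue survival untouched.

Then dead tissue loses MAP2, and some is cleared or falls out during sectioning. Comparing the remaining stained area with the opposite hemisphere still counts that as loss. Swelling could distort the ratio, but it has largely subsided by day seven, and blind scoring treats both arms alike.

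I therefore expect similar MAP2 area loss in agonist-treated and saline-treated stroke mice, with a difference centred on zero and about a 5% chance of significance at the usual threshold. Pooling is valid, and including surgeon in the model may improve precision.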